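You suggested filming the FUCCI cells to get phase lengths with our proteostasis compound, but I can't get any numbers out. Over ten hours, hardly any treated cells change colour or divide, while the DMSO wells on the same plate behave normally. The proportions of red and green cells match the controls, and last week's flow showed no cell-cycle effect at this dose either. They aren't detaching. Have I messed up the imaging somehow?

Your imaging is probably fine, given the normal DMSO wells. My best bet is that the compound stops or greatly slows cells in every phase, as p97 inhibitors appear to do in human lines. Nothing then piles up anywhere, so the colour proportions and flow profile stay normal.

The main caveat is that FUCCI depends on protein synthesis and degradation, so a proteostasis compound could freeze the colours directly. That wouldn't explain the missing divisions, though. Less likely, the compound sensitises cells to the imaging light.

To separate these, use a plate that stays in the incubator. Before treating, label with 10 µM EdU for 20 to 30 minutes and harvest one well as time zero. Wash, add compound or DMSO, and harvest at about five and ten hours for flow, using EdU and DNA dyes that avoid the FUCCI channels. Labelled controls should reach 4N or return to G1, while stalled cells barely gain DNA.

In parallel, count cells at 0, 24 and 48 hours, and give unlabelled spare wells 10 µM EdU for 30 minutes at about six hours. Flat counts and weak EdU support a real stall. Normal progression and growth point to phototoxicity, so reduce the exposure. To check that G1 cells are stuck too, add 100 ng/mL nocodazole to separate wells for 10 to 12 hours. Controls should accumulate at 4N while stalled cells stay put.

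Ten hours is also too short for most complete phases, even in controls. Film for 48 to 72 hours at 15 to 20 minute intervals, including lower doses and a washout. Meanwhile, you can get numbers from your existing movie by counting colour transitions and divisions per cell-hour observed.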